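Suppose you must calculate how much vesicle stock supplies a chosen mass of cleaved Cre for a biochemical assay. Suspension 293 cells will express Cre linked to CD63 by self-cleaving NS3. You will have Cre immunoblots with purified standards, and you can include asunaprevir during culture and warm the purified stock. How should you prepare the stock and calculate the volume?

Each Cre molecule appears either as fusion, near 100 kDa, or as cleaved protein, near 38 kDa. If T is the total Cre concentration and f is the fraction cleaved, the cleaved concentration is C = fT. A target mass M then needs a volume V = M/C.

It is tempting to accumulate fusion under asunaprevir and assume that warming takes f to one. However, write f as its value at isolation plus the gain from warming. With the drug, the first term is close to zero. Without it, there is cleaved Cre, though some fusion remains. The second term is negligible either way, even after 72 hours at 22 or 37°C. Using T in place of C would therefore greatly overstate what a drug-treated stock supplies.

Measure C directly from the 38 kDa band against your standards, within the blot's linear range. This gives cleaved Cre in the lysed sample, without proving that it was free in intact vesicles.

Make the stock without drug, leave it unwarmed, and calculate V from that band alone.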